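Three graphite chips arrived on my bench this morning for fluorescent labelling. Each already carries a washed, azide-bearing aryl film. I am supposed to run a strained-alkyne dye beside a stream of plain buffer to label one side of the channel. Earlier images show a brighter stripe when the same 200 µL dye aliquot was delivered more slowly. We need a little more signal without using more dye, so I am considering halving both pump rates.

Is there any reason slower would be worse? It can be when diazonium and iodide are laying down the film, since lingering iodine removes the aryl radicals. My film is already made, though, and azide–alkyne cycloaddition involves neither radicals nor a byproduct. Halving the flow simply doubles how long my aliquot contacts the surface. I'll go ahead, rinse off unbound dye, and image the same spot at the same exposure. I expect more labelling until the accessible azides run out, with a slightly softer stripe edge from diffusion.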